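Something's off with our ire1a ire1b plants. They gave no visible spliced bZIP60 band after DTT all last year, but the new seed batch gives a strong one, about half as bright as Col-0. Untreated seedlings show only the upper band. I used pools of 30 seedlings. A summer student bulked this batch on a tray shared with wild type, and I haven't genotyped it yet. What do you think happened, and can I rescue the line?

Most likely wild-type seed got into the batch on the shared tray, through shattering siliques or during harvest. In a pool of 30, a minority of wild-type seedlings can give a strong band, and endpoint PCR brightness won't tell you the proportion. Cross-pollination is possible but less likely, as Arabidopsis mostly selfs, and a labelling mix-up is also worth considering. The clean untreated samples argue against PCR contamination. The line is very probably rescuable.

The quickest test is to genotype about 24 individual seedlings at both loci, with one reaction for the wild-type allele and one for the insertion. Include Col-0, a water control and old mutant DNA if you have it. A mixture of double homozygotes and fully wild-type plants means stray seed, while heterozygotes mean a cross. If all are wild type, the wrong plants were probably harvested or the tube was mislabelled.

If any of last year's seed remains, sow it now, since that's the cleanest way back. Otherwise, transplant four to six confirmed double homozygotes from the new batch. Grow them away from wild type, sleeve them before flowering and harvest each separately with a cleaned sieve. If you find only heterozygotes, self them and expect about one double mutant in 16 from a plant heterozygous at both loci, so screen 60 or more. Failing that, request seed from the source lab.

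Before bulking, test each plant's progeny with 2 mM DTT for two hours alongside Col-0, and keep the families with no spliced band. In the unlikely event that confirmed double homozygotes still splice, check that the alleles match last year's, and sequence the band.

Set aside any results from this batch, and keep a reserve tube of verified seed that nobody uses for routine sowing.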